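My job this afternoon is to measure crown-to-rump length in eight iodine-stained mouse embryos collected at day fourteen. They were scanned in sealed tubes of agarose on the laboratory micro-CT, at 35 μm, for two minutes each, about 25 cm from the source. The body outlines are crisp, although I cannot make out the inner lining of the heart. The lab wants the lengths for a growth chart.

A hasty report would blame heat for the invisible lining and demand needless rescans. Radiant heat threatens single-cell layers during long submicron scans beside the source. There I would wrap the tube in layers of reflective Mylar and embed in cocoa butter, which scans smoothly although it is crystalline. These embryos spent two minutes far from the source, and 35 μm voxels simply cannot resolve that lining. I will keep the scans, mark crown and rump in the midsagittal plane, and report the distances as lengths after staining.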